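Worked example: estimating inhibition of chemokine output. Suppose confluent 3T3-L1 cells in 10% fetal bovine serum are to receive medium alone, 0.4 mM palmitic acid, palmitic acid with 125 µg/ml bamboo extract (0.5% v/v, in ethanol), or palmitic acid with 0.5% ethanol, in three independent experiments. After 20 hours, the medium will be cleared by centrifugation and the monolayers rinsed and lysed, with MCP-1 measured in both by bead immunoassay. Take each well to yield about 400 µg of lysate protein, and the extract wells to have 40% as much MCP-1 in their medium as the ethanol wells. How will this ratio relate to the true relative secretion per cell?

The ratio is a good estimate of the true value: extract-treated cells secrete about 40% as much MCP-1 per cell as the vehicle controls, an inhibition of about 60%.

Secretion per cell is approximated by dividing the MCP-1 in the medium by the lysate protein. With equal medium volumes, the relative value is (0.40/400) ÷ (1.00/400) = 0.40. Both sets of wells receive the same palmitic acid, serum and 0.5% ethanol, so the difference is attributable to the extract.

Could the extract simply be killing cells? To explain this result, it would have to remove roughly 60% of them early in the incubation. Dead cells detach or leak their protein, which is then lost on rinsing, so those wells would yield something nearer 160 µg. They yield 400 µg, as the controls do, so cell loss cannot account for the drop.

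The 60% inhibition is an average over the 20 hours. The lysate MCP-1 then helps locate the effect: a parallel fall indicates reduced production, whereas accumulation indicates impaired release.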